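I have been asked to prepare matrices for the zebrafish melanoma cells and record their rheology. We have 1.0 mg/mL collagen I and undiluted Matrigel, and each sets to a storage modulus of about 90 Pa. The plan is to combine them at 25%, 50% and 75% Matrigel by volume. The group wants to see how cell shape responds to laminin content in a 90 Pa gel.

I cannot label these blends 90 Pa just because the stocks agree. Each stock dilutes the other, and halving collagen cuts its modulus roughly four- to eightfold. My collagen will end up at 0.75, 0.50 and 0.25 mg/mL. The Matrigel, itself thinned, is unlikely to cover that loss and may disrupt fibril connections too. I expect G′ to hold at 25% and drop below both pure gels at 50% and 75%. The evidence for that pattern is narrow, so I need my own numbers.

First I will dilute each stock with buffer and take the slopes of log G′ against log concentration, a for collagen and b for Matrigel. At Matrigel fraction f, dilution alone then gives roughly 90(1−f)^a + 90f^b Pa, an unvalidated guide.

Next I will set every blend on the rheometer for 30 minutes at 37 °C and read at 1 Hz and 1% strain, in triplicate from one lot. If they soften, shape changes cannot be credited to laminin alone. I would then fix final collagen with a stronger stock and remeasure.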